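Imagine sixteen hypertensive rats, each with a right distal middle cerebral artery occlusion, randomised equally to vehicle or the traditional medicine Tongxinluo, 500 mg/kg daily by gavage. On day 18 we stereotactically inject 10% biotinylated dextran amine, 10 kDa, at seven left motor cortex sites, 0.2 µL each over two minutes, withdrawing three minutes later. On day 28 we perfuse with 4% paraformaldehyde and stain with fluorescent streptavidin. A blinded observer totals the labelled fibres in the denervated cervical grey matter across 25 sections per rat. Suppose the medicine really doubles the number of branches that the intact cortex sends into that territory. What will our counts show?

I'll start with the anatomy. A right-sided infarct denervates the left cervical cord, and the injected left cortex projects mainly to the right cord, so labelled fibres in the left grey matter are the branches of interest. The tracer fills only a fraction of corticospinal neurons, but if that fraction is similar between groups, doubling the branches doubles the count.

Could uneven labelling spoil that? Reflux, depth and uptake will vary, but hiding a doubling would require treated rats to have systematically half as many labelled axons. Seven slow injections average out individual errors, the injected cortex is outside the infarct, and allocation is random. If counts vary between rats by roughly 30 to 40%, eight per group gives about 15 to 20% standard error on the ratio, well short of a twofold effect. Dividing by each rat's labelled axons in the main dorsal column tract would tighten it further.

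I also wonder whether ten days allows enough transport. The cervical cord is only a few centimetres away, and one to two weeks is a suitable interval for 10 kDa dextran over that distance. Some very fine tips may be missed, but that should affect both groups similarly.

I expect the Tongxinluo rats to show about twice the vehicle count, with sampling variation plausibly putting the observed ratio between roughly 1.5 and 2.7, and the difference will probably be detectable. The totals will represent only a sample of the real branches, but the relative increase should come through.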